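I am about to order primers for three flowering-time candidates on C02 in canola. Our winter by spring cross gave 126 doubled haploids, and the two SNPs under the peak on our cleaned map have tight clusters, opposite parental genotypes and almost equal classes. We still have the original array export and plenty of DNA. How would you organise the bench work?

Canola probes can apparently read the A homoeologue when their C target is missing, so tidy segregation cannot prove that both parents have your candidates.

Hold the C-specific primer order. Sort the original export by position and check whether the markers around your two SNPs give no calls in one parent and a matching half of the offspring. Next, amplify a fragment common to A and C, spanning bases that tell them apart, and sequence it from each parent. Overlapping peaks at those bases support both copies. Only A bases, alongside a failed block, point to a missing C segment.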